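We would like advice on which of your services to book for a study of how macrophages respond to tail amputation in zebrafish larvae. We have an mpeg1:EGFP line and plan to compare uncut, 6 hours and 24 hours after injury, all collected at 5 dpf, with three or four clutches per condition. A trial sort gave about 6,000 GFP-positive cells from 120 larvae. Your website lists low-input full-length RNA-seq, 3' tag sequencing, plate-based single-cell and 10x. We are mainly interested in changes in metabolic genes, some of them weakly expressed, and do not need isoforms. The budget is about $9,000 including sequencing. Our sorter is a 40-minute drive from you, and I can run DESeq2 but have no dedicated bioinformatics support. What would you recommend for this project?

I would book low-input full-length RNA-seq, with four clutches per condition, giving twelve libraries. It suits the few nanograms of RNA or less that 6,000 cells yield, detects weak transcripts well and works with DESeq2. Ask for about 30 million reads per library and a gene count matrix. This should usually fit within $9,000, subject to a quote.

First, refine your sort. Metaphocytes, dendritic-like cells, NK-like cells and some neutrophils also express mpeg1 at 5 dpf, so they pass GFP gates, and shifts in their share can mimic metabolic regulation. Try crossing in a red mfap4 reporter and sorting double positives. Validate by qPCR that epcam, flt3, eomesa, gata3 and mpx fall relative to total GFP-positive cells. Otherwise, report the libraries as mpeg1-positive cells, or use 10x and sum macrophage counts per sample.

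The 3' tag service is cheaper for many samples, but often needs more RNA. Single-cell methods separate cell types and macrophage subsets, but miss weak genes and cost more to replicate and analyse.

Split each clutch across all three conditions, stagger the cuts so they are collected together, and include clutch in your DESeq2 design. Keep collection time and feeding consistent, since both affect metabolic genes. Sort equal cell numbers directly into lysis buffer agreed with us beforehand, freeze, and bring everything on dry ice for one preparation batch, so the drive won't matter.

Only a minority of a larva's macrophages reach the wound, so whole larvae will dilute the local response. If that is your focus, use tails, with matching uncut tissue and more larvae. Either way, pilot one or two samples to check cDNA quality.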